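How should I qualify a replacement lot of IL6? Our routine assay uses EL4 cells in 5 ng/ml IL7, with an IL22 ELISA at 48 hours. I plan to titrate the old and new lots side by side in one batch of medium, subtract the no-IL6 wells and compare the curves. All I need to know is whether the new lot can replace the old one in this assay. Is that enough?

Both lots will meet the same IL7 concentration, in the very assay where you intend to use them. That makes your comparison a fair one.

IL7 would matter if you wanted to say how much IL22 comes from IL6 acting alone. In EL4 cells it raises the response to IL6 despite inducing no IL22 by itself, so subtracting the no-IL6 wells leaves its contribution in the result. Answering that question takes IL6 treatments with and without IL7, compared per viable cell. You are asking only whether two lots are interchangeable, and help from IL7 is part of the conditions under which both must work.

Prepare matching dilution series, seed replicate wells from one cell suspension and keep the supernatants within the ELISA's standard range. Include doses on the rising part of the curve, since a plateau can hide a difference in potency. Subtract the shared baseline as planned, and accept the new lot if the curves agree within your usual limits.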